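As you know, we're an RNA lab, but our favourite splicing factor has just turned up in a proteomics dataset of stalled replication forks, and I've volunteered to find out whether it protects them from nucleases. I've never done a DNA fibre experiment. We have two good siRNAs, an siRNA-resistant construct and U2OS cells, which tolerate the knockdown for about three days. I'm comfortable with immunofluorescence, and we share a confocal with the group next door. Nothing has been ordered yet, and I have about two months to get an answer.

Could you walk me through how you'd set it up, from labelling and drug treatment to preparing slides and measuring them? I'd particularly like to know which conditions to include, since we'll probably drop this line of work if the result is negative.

I'd test for nascent strand degradation after hydroxyurea (HU).

1. Order CldU, IdU, HU, mirin, S1 nuclease, anti-BrdU antibodies (rat BU1/75, mouse B44) and cross-adsorbed secondaries.
2. Compare control siRNA, both siRNAs, rescue and BRCA2 knockdown at 48 hours, with and without HU. Include HU plus 50 µM mirin.
3. Pulse 25 µM CldU, then 250 µM IdU, for 20 minutes each, then give 4 mM HU for five hours, washing between steps.
4. Lyse 2,000 cells on each slide in 7 µl of 0.5% SDS, 200 mM Tris pH 7.4, 50 mM EDTA for eight minutes. Tilt, dry and fix in 3:1 methanol:acetic acid.
5. Denature (2.5 M HCl, one hour), wash, block and stain.
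6. Image at 63x and measure 150 fibres per condition, blinded, in three experiments.

Practise for two weeks first. IdU/CldU ratios falling from 1 to around 0.7 suggest degradation. If positive, blot BRCA2 and RAD51 for indirect splicing effects.

Trust a negative only if knockdown and the BRCA2 control worked and it holds with S1, since one surviving strand can keep tracts looking intact. Before lysis, permeabilise and digest (20 U/ml, 30 minutes, 37°C), comparing with digested controls. S1 also cuts gaps, so confirm shortening by mirin rescue and non-denaturing staining of nascent IdU.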